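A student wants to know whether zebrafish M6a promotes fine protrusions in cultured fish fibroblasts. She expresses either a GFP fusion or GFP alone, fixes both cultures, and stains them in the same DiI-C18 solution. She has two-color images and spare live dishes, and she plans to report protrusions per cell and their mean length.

1. The usual first choice is to trace DiI in both cultures. Why might that understate the effect?

Equal staining does not ensure equal detection. Induced tubules can be just 100–200 nm wide, and DiI may label them incompletely. Missing tubules and truncated tips would then mainly lower the M6a values. This rests on qualitative observations of one protein, so she should check by tracing her fusion-expressing cells separately in each color.

2. What should she trace, and against which control?

She should follow the fusion's GFP and compare it with GFP on a surface membrane protein that does not tubulate. Her present control marks cytoplasm, which is scarce inside tubules. If she needs a shared dye, she can switch both constructs to red tags and use NBD-C6-sphingomyelin, confirming that it matches the tag's counts and lengths within tracing error.

3. Would agreement between channels justify using fixed cells?

No, because a protrusion destroyed by fixation vanishes from both. She must compare live and fixed tag measurements in each group. A decrease in either number or length means she should measure living cells.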